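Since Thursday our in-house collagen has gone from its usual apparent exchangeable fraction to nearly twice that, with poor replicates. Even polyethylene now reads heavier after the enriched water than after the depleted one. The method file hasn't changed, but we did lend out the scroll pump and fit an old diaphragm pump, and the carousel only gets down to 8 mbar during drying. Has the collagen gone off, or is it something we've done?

It's almost certainly the pump, and your collagen is probably fine. Polyethylene has no exchangeable hydrogen, so its shift means labelled water is surviving the drying step and reaching the reactor. Collagen holds much more of that water, which inflates the apparent exchange and scatters the replicates.

Get the scroll pump back, or borrow a two-stage rotary vane pump with an oil trap, and aim for your previous pressure, typically below 0.1 mbar. To rule out a leak from the swap, put the gauge directly on the diaphragm pump. If it still reads about 8 mbar, the pump is the limit. If it goes much lower, remake the fittings you disturbed.

Then bake the empty carousel under vacuum overnight and run polyethylene and collagen with both waters. You're back in business when the polyethylene agrees within 2–3‰ and the collagen returns to its usual fraction. Include empty capsules to reveal any lingering water.

If you're stuck with this pump, run it with the gas ballast open, if it has one, to clear condensate. Dry for longer, with five or so cycles of dry helium and evacuation, and apply the same test.

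Rerun everything since Thursday from fresh weighings, because the leftover water varies too much to correct for.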